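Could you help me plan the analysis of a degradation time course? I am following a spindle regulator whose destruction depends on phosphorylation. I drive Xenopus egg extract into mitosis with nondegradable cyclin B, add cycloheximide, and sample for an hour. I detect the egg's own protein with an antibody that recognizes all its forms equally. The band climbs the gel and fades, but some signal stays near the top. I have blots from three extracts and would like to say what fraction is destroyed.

Data like these arise when mitotic kinases slow a protein's migration while the ubiquitin system removes some of its molecules. The surviving upper band needs extra scrutiny if the substrate was translated in reticulocyte lysate. Phosphates acquired there may hasten conversion to a protected form, and you would then compare untreated substrate with a portion stripped by phosphatase beads. Your protein comes from the egg itself, so its starting phosphorylation belongs to the system you want to measure. Go ahead with the ordinary analysis.

First, choose exposures in the linear range and subtract background. Next, add up every form of the regulator in each lane, including the top band, and correct for loading. Divide by the corresponding total at time zero to obtain the fraction remaining. One minus that value is the fraction destroyed, since cycloheximide prevents replacement.

Plot each extract separately, and report both the rate and the level at one hour. Include interphase and proteasome-inhibited controls, and keep calcium and EGTA consistent. Your upper band counts as protein that survived under these conditions.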